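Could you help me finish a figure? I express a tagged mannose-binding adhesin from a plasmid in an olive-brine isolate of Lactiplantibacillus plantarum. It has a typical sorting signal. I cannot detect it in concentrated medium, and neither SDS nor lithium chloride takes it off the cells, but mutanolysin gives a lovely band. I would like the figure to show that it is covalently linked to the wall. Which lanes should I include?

The most important lanes will come from a second construct with a mutated sorting motif. Your present pattern shows only tight association, since a bound or trapped protein can survive both washes and be freed by digestion even without sortase.

1. Express the original and mutant constructs side by side, with an empty-vector control for antibody specificity.
2. Save each medium. Give separate cell aliquots buffer, 0.5% SDS (90 minutes, 25 °C), 1 M LiCl (one hour, 42 °C), or mutanolysin in 0.5 M sucrose with protease inhibitors.
3. Match loading by optical density times culture volume, and verify that the washes extract a known non-covalent binder.
4. Show all five fractions for both constructs.

If the mutation sends protein into the medium or a wash, label the figure "motif-dependent anchoring," even if plenty remains in the digest. If the patterns match, these lanes cannot decide the matter. You would then test retention on purified, SDS-boiled walls or identify the peptidoglycan-linked peptide by mass spectrometry, which alone among these tests demonstrates the bond.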